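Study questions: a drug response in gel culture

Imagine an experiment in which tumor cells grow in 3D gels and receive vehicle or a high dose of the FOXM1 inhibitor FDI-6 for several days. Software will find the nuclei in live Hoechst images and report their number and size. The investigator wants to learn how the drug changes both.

What could this analysis miss?

In gel-grown 786-O renal carcinoma cells, three days of 135 µM FDI-6 leaves about half without a Hoechst-visible nucleus, so nuclear counting skips them.

Does that apply here?

For other lines and doses, the question is open. Overlay Hoechst with transmitted light and the live-cell stain calcein in treated and vehicle gels.

What if only treated cells lack nuclei?

Try counting cell bodies, and verify the totals against blinded manual counts. Beside nuclear size, report the fractions of cells with undetectable and fragmented nuclei.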